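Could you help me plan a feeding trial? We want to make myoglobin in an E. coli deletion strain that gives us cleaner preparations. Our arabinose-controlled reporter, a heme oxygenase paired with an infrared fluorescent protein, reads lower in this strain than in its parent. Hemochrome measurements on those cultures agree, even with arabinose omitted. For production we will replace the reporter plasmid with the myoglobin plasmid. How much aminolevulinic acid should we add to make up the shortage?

First establish that your host has a shortage. Every culture you measured carried a gene for a heme-destroying enzyme, and omitting arabinose does not guarantee silence. The hemochrome assay faithfully measured cells that the reporter may have changed. Without it, your mutant might even hold more heme than its parent.

1. Grow both hosts with empty vector, with uninduced reporter and with induced reporter. Use your production medium and harvest together.
2. Measure heme per biomass and divide mutant by parent within each condition.
3. Subtract the log of the empty-vector ratio from the log of each reporter ratio. A confidence interval across biological replicates that excludes zero indicates that the construct matters.
4. Verify the empty-vector result by both hemochrome and porphyrin fluorescence, subtracting an unheated blank from the latter. Hold off if they conflict.

If the deficit survives, as it may, titrate the supplement against heme loading of your myoglobin. If it vanishes or reverses, the deletion gives you no shortage to correct, although myoglobin production itself may still benefit from feeding. No correction factor can turn your current readings into a dose.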